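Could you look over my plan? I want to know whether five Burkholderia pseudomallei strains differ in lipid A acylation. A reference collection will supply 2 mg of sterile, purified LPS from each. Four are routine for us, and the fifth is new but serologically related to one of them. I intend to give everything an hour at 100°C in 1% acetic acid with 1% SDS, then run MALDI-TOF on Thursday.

Hold back most of the fifth sample. In this species, your recipe can leave one strain's LPS uncleaved while working well on others, and serology is no guarantee.

First treat a small portion beside one of your dependable preparations. Compare equal loads, before and after treatment, by silver-stained SDS-PAGE. You want the ladder to vanish, or the intact band if the LPS is rough.

If it persists, try 2% acetic acid with 2% SDS, then 4% of each if needed. At each strength, sample hourly for the gel through about four hours at 100°C. You may need the last time point.

Should you escalate, request an independent preparation, hydrolyze it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and compare spectra. Matching spectra could share damage, so also give a routine strain both standard and stronger treatments, watching for lost acyl chains, phosphate (80 Da) or aminoarabinose (131 Da).

Run the pilot on Monday, and prepare Thursday's sample with the gentlest treatment that clears its lane.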